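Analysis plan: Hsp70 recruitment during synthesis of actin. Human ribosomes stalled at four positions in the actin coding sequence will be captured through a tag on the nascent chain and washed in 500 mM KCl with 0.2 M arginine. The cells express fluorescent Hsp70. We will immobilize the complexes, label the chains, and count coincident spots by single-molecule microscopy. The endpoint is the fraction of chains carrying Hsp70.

Reporting coincidence as minimum chain engagement could overstate binding. This wash can remove 40S subunits, apparently uncovering ribosomal sites for Hsp70, and a spot cannot distinguish those from the chain. We will therefore locate Hsp70 by crosslinking mass spectrometry, requiring chain crosslinks to other partners as a detection control. We will also measure the ratio of small- to large-subunit proteins and compare coincidence across lengths. Constant coincidence with exclusively ribosomal contacts will be classified as probable background. Because the mechanism is inferred and crosslinking misses contacts, engagement in cells will be tested with gentler washes.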